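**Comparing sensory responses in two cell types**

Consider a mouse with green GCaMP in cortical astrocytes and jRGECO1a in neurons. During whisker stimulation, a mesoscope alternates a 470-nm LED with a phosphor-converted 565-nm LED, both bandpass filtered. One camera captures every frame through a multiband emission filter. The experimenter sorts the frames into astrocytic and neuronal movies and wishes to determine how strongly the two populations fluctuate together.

Each frame in such a movie records everything its LED excites, whatever the emission color. A phosphor-converted 565-nm source has a secondary output near 425 nm, which can fall outside its filter's blocking range. GCaMP may therefore fluoresce in the "neuronal" frames, lowering their ΔF/F and adding green-indicator and hemodynamic fluctuations. Unmixing only red from green leaves this error in place.

The remedy is a 450-nm longpass in the 565-nm excitation beam, unless the existing optics are verified to reject violet. Because the error's magnitude is poorly characterized, a GCaMP-only specimen should be imaged before and after fitting the filter. A decrease larger than the expected transmission loss identifies a leak, and affected movies must be acquired again.

Only then can the red frames serve as a reference. The green intensity is corrected as F470 − C(red) × F565 before conversion to ΔF/F. Here C(red) is the slope of blank-subtracted F470 against F565 for purified red protein at the experimental powers and exposures. This subtraction adds noise and disregards hemoglobin absorption, so it is best omitted when the red contribution is minor.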